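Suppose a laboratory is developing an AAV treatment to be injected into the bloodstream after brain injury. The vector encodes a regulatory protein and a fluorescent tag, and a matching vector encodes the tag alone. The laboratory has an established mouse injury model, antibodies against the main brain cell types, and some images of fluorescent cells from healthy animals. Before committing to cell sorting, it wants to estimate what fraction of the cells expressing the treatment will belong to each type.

Most people would first count cells labeled by the tag-only vector, reasoning that capsid and promoter decide where expression occurs. Writing out the count exposes the assumption.

For cell type i, let N be the number of cells present, a the probability of acquiring vector, and v the probability of then being visibly labeled. The labeled count is Lᵢ = Nᵢaᵢvᵢ, and its share is fᵢ = Lᵢ / ΣL.

The reporter predicts that share only if these products keep the same proportions under treatment. However, injury alters the endothelium through which the vector enters, and cargo can alter that barrier, expression or survival. A share can move by more than tenfold. The procedure follows from this dependence.

1. Because the terms depend on cargo and injury together, give the exact therapeutic vector to injured animals at the intended dose, route and time. This matters most. Add injured and healthy reporter groups, with independent lineage tracing if cargo could change identity.
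2. Because expression can be transient, sample around days 3 and 7 as well as the endpoint.
3. To assign i, stain the tag with CD31, NeuN, GFAP, Iba1, Olig2 and the cargo protein. For PHP.eB, include its receptor, Ly6A.
4. Because treatment can change lesion size and therefore N, report densities with shares, separating core, border and contralateral tissue.
5. Because each animal yields Y × f target cells, where Y is labeled cells recovered, collecting C cells takes C / (Y × f) animals. Use each vector's own values, confirmed by cytometry. If labeled endothelium is rare, consider sorting on CD31 alone.
6. Because v can be low despite delivery, assay unlabeled populations for cargo RNA and vector genomes. Compare vectors within cell types, since their total labeled pools may contain different mixtures.

Counts reveal only the product, so they cannot identify which term changed. Evidence for large shifts covers few conditions, and each new design needs its own measurement.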